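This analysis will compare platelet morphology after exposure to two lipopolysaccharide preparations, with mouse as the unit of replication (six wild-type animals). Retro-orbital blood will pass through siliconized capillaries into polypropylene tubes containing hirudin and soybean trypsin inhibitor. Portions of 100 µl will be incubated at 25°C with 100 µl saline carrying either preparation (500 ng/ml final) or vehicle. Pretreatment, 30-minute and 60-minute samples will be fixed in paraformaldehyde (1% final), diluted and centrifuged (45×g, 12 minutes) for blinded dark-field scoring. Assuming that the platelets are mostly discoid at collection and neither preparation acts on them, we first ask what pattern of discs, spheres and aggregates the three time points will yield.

If neither preparation acts, all three arms are effectively vehicle controls, so I need to work out what an hour of handling does to mouse platelets. My first concern is that dilution and standing at 25°C might activate them. Saline is isotonic, however, and a twofold dilution leaves plenty of plasma protein and buffering. Chilling does round platelets, but that becomes pronounced well below 25°C, and they generally keep their discoid shape at room temperature for longer than an hour. To change the pattern, handling would have to convert a large share of the discs, whereas I would expect only a small drift, which the vehicle samples will reveal.

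Next I wonder about the anticoagulant, since hirudin leaves calcium available to support aggregation. Aggregation still needs a stimulus, though. Hirudin blocks any thrombin generated by the retro-orbital bleed, soybean trypsin inhibitor restrains kallikrein and factor Xa, and the siliconized and polypropylene surfaces limit contact activation. A little ADP from damaged cells could produce some spheres or small clumps, but with mostly resting platelets at collection and no stirring described, I see little to sustain that response.

Could the spin distort what I score? It could remove large clumps along with the red cells, but 45×g is gentle enough to leave single platelets and many small aggregates in suspension, and their shapes are already fixed. That loss would matter if aggregation were extensive, which I have no reason to expect here.

I therefore expect mostly discs, a minority of spheres and few aggregates before treatment and at both 30 and 60 minutes. Spheres may rise modestly with time at the expense of discs, but within each mouse that change should be similar for vehicle and both lipopolysaccharide preparations, giving nearly flat, overlapping time courses.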